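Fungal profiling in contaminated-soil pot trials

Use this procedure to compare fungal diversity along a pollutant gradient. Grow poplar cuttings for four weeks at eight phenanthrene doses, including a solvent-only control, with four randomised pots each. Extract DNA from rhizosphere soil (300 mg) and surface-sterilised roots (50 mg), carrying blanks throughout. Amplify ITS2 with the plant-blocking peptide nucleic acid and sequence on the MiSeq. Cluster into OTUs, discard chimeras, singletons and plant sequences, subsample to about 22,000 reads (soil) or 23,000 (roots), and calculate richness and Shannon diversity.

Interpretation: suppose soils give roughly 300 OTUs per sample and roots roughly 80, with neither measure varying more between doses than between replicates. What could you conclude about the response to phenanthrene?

I first wonder whether the reads run out before the fungi do. With 22,000 reads over 300 OTUs, I have roughly 70 per OTU in soil, and nearly 300 in roots. Abundances will be very uneven, but a fungus making up just 0.02% of amplicons should still give four or five reads and be detected about 99% of the time. Only an effect confined to the rarest taxa could hide there, and those barely influence Shannon diversity. Depth looks adequate.

Next I ask whether exposure really follows dose. Phenanthrene dissolves to about 1 mg/L, so with a rough soil partition coefficient of 100 to 400 L/kg, pore water saturates at a few hundred mg/kg. Any doses above that would give similar dissolved concentrations. A half-life of perhaps two to eight weeks would also remove roughly 30 to 75% before harvest. Both effects could compress the gradient, but neither is likely to erase the contrast between the control and the higher doses.

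Could the DNA lag behind the living community? Spores and dead fungi can remain detectable for weeks to months, against a four-week trial, so soil richness may understate losses. However, active fungi can multiply within days, and large changes in dominance should still move Shannon diversity. The roots also grew and were colonised during exposure, so leftover DNA is a poor explanation for their flat response.

I would conclude that phenanthrene had no detectable effect on fungal richness or Shannon diversity in either compartment over these doses and four weeks, with roots holding about a quarter as many OTUs as soil. That conclusion covers diversity only, since both measures ignore identity and could stay level while tolerant fungi replace sensitive ones. To learn whether composition responded, I would test the same OTU table against dose using Bray-Curtis distances and individual taxon abundances.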